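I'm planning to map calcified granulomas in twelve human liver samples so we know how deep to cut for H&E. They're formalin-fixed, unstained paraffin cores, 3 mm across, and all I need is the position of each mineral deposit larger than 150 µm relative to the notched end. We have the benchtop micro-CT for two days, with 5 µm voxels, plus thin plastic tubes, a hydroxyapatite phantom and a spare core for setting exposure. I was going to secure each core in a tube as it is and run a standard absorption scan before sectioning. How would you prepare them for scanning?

Calcium mineral absorbs X-rays much more strongly than either paraffin or wax-infiltrated liver, so the contrast needed here is already in the samples. Unstained tissue will be hard to distinguish from wax, which would matter if the aim were to outline each granuloma's cellular rim. For locating deposits, a dim background is helpful. Iodine or phosphotungstic acid would add processing and brighten that background, and an acidic stain could dissolve some of the mineral.

Resolution leaves plenty of room. A 150 µm deposit spans thirty voxels, so even with real resolution a few times worse than the voxel size, partial volume blurring should not hide it. A 3 mm core is only 600 voxels across and is readily penetrated by a benchtop source. Dense deposits may produce some streaking or beam hardening, but those affect density measurements much more than positions.

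I wonder briefly about the notch, since the coordinates are useless without their origin. But it is a surface against air, and wax against air gives a visible edge even when wax against tissue does not. An added marker would contribute little, and a metal one could introduce streaks.

Movement and softening are the other possibilities. Securing each core in a thin tube addresses movement, and an ordinary benchtop scan should stay well below the melting point of embedding wax. Nor would I expect the dose to alter H&E morphology in fixed tissue. Two working days allow roughly an hour per core with time left for setup, which is reasonable for targets this large and dense. The spare core already provides for setting exposure, and the phantom gives a reference for how mineral should appear.

I would give them no further preparation. Secure each core in its tube as it is, run the standard absorption scan, and measure the cutting depths from the notched end.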